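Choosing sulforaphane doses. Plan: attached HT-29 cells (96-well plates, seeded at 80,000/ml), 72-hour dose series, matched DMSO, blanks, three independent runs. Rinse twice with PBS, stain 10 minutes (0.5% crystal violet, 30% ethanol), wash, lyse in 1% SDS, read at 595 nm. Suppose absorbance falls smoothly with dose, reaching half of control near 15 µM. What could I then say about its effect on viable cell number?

Crystal violet stains any attached cell, so could dead cells inflate the signal? They would have to stay stuck down in substantial numbers. Dying HT-29 cells generally round up and detach over 72 hours, and two PBS rinses remove them before staining. The few remaining should barely shift the curve, so blank-corrected absorbance is a reasonable measure of surviving cells. Matched DMSO accounts for the solvent, and three runs will show reproducibility. The decrease could reflect slower proliferation, death or both.

You could say that sulforaphane reduces viable HT-29 cell number dose-dependently, to half of the vehicle control at about 15 µM after 72 hours.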